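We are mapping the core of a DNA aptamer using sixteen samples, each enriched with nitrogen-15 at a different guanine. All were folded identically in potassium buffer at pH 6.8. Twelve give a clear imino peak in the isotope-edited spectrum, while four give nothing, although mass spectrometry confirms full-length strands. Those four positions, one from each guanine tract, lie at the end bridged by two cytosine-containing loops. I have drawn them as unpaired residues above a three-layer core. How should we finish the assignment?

Keep those four positions open, because they could form a fourth quartet. A loop C•C pair stacked there may switch between protonated and neutral states at a rate that wipes out the adjacent iminos. Isotope editing resolves overlap but cannot rescue such broadened lines. Lowering the temperature may also fail to slow the loops enough.

Take one silent sample, still folded, through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C, with no annealing in between. Acquire edited and ordinary proton spectra each time. Look especially below pH 6, since alkali can remove iminos through solvent exchange. Then measure the other three at the pH giving the most intensity.

From the unedited spectrum there, calculate A/(4a), where A is one conformer's summed Hoogsteen imino area and a is its mean single-proton area. Verify that many quartets by their H1–H8 NOE cycles.

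This behavior is sparsely documented, so let the aromatic signals guide you. A persistent pattern with steady conformer ratios supports the same core at pH 6.8, whereas a new pattern suggests refolding.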